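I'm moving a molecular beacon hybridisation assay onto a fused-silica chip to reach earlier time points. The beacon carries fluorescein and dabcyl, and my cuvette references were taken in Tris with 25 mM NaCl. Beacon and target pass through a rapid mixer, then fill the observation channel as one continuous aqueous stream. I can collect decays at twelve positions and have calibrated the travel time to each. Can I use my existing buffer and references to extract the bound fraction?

Yes, keep both. A low-salt buffer becomes a concern when a labelled hairpin is enclosed in perfluorodecalin/perfluorooctanol droplets, where its decay can depart from the cuvette decay and the oil-water interface is implicated. Your channel holds a single aqueous stream, so that interface is absent. Adding salt would only change the hybridisation conditions you set out to study.

Put your 25 mM NaCl buffer in both syringes and measure the instrument response on the chip. Run the beacon alone and the fully annealed duplex as the ordinary end-point controls for a new optical setup.

Normalise each reference so that its amplitudes sum to one. At each position, fit F = (1−α)F_beacon + αF_duplex, convolved with the instrument response, holding the references fixed. This treats the beacon's conformers as exchanging much faster than they hybridise. Plot the bound fraction α against your calibrated travel times and fit the rate law appropriate to your concentrations. Consider an intermediate only if systematic residuals appear over part of the time course.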